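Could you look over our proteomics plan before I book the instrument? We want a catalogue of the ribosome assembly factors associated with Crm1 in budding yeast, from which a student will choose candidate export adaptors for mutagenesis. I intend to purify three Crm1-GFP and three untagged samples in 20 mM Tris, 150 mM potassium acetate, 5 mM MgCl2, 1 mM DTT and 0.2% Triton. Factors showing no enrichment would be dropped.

What catches my attention is the pairing of Crm1 with Tris/Triton. Although fine for ordinary assembly factor baits, it can return Crm1 without detectable pre-ribosomal RNA or protein, and your student could discard real partners wholesale.

Do a small pilot, blotting for bait and for the known cargo RNAs, 20S and 27S. In parallel, process half of each tagged and untagged harvest in 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium orthovanadate and protease inhibitors. Lyse with 0.5% NP-40 Alternative and dilute to 0.2% for binding. Crm1 coprecipitates 35S, 27S and 20S in this buffer with no Ran supplied, although recovery in EDTA does not show that particles are whole.

I expect you will end up using phosphate, but clear enrichment of both cargoes in your own buffer, at a similar bait yield, would persuade me to keep yours. Drop no candidates on the strength of a bait-only preparation, and book the instrument once you have both RNAs above background.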